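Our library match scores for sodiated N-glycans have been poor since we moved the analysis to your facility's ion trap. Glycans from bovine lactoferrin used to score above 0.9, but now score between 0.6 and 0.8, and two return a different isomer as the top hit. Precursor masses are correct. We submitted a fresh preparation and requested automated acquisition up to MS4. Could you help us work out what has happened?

The likeliest explanation is that our trap's fragmentation conditions differ from those used for your library. Correct precursor masses support the compositions, but isomer matching depends on fragment intensities, and collision energy settings don't transfer directly between instruments. Please treat the two new assignments as unconfirmed for now.

Automated acquisition is the next suspect, because it usually selects the strongest fragments, so our MS3 and MS4 spectra may follow different paths from the library's, even to the same final precursor mass. In unpermethylated glycans, removing the 3-arm after the core GlcNAcs instead of before can shift a 6-arm fragment's strongest cross-ring loss from 60 to 90 Da, which could favor the wrong isomer. A targeted precursor list specifying every stage would fix that. Weak MS4 spectra also lower scores and would need longer injection times and more averaging. Less likely, the fresh preparation contains different isomer proportions, particularly if the lactoferrin lot changed.

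Could you send us an old high-scoring raw file, the library's acquisition settings and any remaining original preparation? We would first compare precursor paths and ion counts, which takes no sample. Differences already present at MS2 suggest activation conditions or sample, while good MS2 matches with poor later stages suggest selection or signal.

We would then run both preparations together using the library's paths, stepping normalized collision energy from about 25 to 40%. If both recover, we can save that method for your submissions. If only the old one does, we'd separate the new one on graphitized carbon to check its isomers. If neither does, the best fallback is to record reference spectra from known standards on our trap.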